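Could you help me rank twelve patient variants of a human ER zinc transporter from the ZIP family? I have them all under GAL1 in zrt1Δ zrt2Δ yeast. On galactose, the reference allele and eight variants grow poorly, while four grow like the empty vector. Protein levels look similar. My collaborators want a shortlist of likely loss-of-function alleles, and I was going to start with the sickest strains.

First test whether TPEN, a chelator that enters cells, rescues the reference allele. Plate it beside the vector on galactose with 0 and 20 µM TPEN, reducing the dose if the vector falters. Require better growth of the reference strain itself. Despite the uptake defect, an ER ZIP may slow yeast through surplus cytosolic zinc, so your ranking could be backwards. Extra zinc is a weaker test because it might merely compound unrelated stress. Rescue would make the four healthy variants your loss-of-function candidates. Without it, hold off on ranking by growth.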